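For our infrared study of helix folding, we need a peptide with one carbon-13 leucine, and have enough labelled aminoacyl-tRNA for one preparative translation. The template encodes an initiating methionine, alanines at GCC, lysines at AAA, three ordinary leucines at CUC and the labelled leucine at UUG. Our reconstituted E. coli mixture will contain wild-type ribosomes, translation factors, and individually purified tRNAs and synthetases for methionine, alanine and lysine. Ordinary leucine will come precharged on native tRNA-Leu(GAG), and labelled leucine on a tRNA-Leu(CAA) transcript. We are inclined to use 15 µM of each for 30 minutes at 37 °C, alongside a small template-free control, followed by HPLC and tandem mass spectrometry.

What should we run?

The coding scheme should place the label correctly. The GAG anticodon matches CUC and CAA matches UUG, while either swap requires bad pairing at both the first and third codon positions. With no leucyl-tRNA synthetase present, released leucine cannot be reloaded onto the wrong tRNA, so scrambling is also unlikely.

That same omission means each leucine tRNA delivers only once. Every peptide consumes three ordinary leucines and one labelled leucine, so 15 µM of each caps the product at 5 µM and leaves at least two thirds of your labelled material out of the finished peptide. The real yield could be lower, because ribosomes will stall partway through as the ordinary pool empties. Longer incubation cannot help, and tandem mass spectrometry could confirm a perfectly labelled product that is too scarce for infrared work. The ceiling follows from the arithmetic, though whether it is fatal depends on your volume and sample cell.

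Raising ordinary leucyl-tRNA to 45 µM would balance the supply, but risks exceeding the EF-Tu available to protect and deliver it. Spreading the labelled stock through a larger reaction avoids that. The unmodified transcript may also decode less efficiently than native tRNA. I expect it to work, but the template-free control cannot tell you how well.

Use the whole labelled stock in three times the planned volume, giving 5 µM labelled tRNA, with about 18 µM ordinary leucyl-tRNA and everything else at its usual concentration. Before committing it, run a small version of that exact mixture with unlabelled leucine on the CAA transcript. If the full-length yield scales to what your infrared measurement needs, proceed for 30 minutes at 37 °C with the template-free control, HPLC and tandem mass spectrometry as planned.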